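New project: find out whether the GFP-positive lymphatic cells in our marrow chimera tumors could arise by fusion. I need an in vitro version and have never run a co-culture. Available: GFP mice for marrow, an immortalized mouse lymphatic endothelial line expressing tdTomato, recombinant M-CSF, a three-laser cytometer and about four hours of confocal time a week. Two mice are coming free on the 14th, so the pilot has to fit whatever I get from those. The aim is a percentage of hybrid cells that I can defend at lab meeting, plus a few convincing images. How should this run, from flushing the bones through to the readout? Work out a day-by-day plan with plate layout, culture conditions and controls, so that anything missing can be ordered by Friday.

I'd co-culture GFP marrow macrophages with the tdTomato line, count hybrids by flow and verify them by confocal, keeping each mouse separate. Go serum-free once the co-cultures attach, because serum-rich medium can nearly abolish fusion. Your line may differ, so run fed wells alongside.

By Friday, order low-glucose DMEM, low-endotoxin fatty-acid-free BSA, IL-4, Accutase, Hoechst, DAPI, Fc block, CD45-APC, strainers, non-treated Petri dishes and glass-bottom dishes. Check that your cytometer detects tdTomato well, ideally with a 561 nm laser.

On the 14th (day 0), flush femurs and tibias with cold medium, strain, and plate 5 million cells per 10 cm Petri dish in DMEM with 10% FBS, antibiotics and 25 ng/mL M-CSF, at 37°C and 5% CO2. Freeze spare marrow. Feed on day 3, adding 10 ng/mL IL-4 to prime fusion. On day 6, seed 125,000 of each cell type per well in six-well plates, in DMEM with 10% FBS. On day 7, wash three times with calcium- and magnesium-free DPBS and switch to DMEM with 1% BSA, without serum or growth factors. Replace part only if it acidifies. Harvest on days 10 and 12.

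Use two plates per mouse per harvest. The serum-free plate holds three co-culture wells, one of each monoculture, and an extra endothelial well for viability. The other holds three co-cultures in 10% FBS as negative controls and three in endothelial medium. Combine part of each monoculture at harvest and process it identically to measure false double positives. The remainder provides compensation controls, though you should also borrow nonfluorescent cells. Seed parallel imaging dishes and book two confocal hours after each harvest.

Lift with Accutase, block, stain for CD45, and filter into buffer containing 2 mM EDTA and DAPI. Acquire slowly, aiming for 50,000 live singlets. Report double positives as a percentage of live tdTomato-positive singlets, alongside the mixed control, for each mouse. This measures fusion capacity under stress rather than its rate in tumors, and two mice are preliminary.

Fix the imaging dishes in 4% paraformaldehyde for 15 minutes, add Hoechst and take z-stacks of random fields. Convincing hybrids have both colors throughout one cytoplasm, often with multiple nuclei. Red puncta inside a green cell indicate phagocytosis, which also passes flow gates and can rise with starvation, so score how many double positives are truly diffuse before calling your percentage fusion.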